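A hasty reader, seeing an enzyme cut a highly methylated pectin quickly, concludes that it prefers methyl groups. Yet commercial pectins, which are plant polysaccharides, also differ in chain length, and shorter ones are often cut faster. That link is only correlational, but the supposed preference could reflect fragmentation.

Similarly, microscopists correlate two fluorescent signals to judge whether proteins lie together. At super-resolution, a scarce protein appears as erratic dots, which probably weaken the correlation. Cells making more of it may then seem to have repositioned it. In both cases, an unintended variable may contribute to the measurement.

**Worked case**

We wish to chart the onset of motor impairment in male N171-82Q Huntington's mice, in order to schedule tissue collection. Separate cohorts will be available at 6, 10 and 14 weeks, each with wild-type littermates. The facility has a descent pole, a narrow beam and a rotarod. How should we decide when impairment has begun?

The obvious criterion, the first age at which mutants finish late, also rests on a measurement with several inputs. Groups that differ in an unwanted input will appear to differ in the wanted one. Completion time corresponds to cleavage rate or correlation, and coordination to methylation preference or protein position. Sliding, poor braking and escape urgency are untested candidates for the role of chain length or abundance. By shortening times, they could make onset seem late, and the earliest affected tissue would be missed.

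Impaired mice can finish first, at ages that analogy cannot supply. N171-82Q mice can descend faster at 6 and 10 weeks despite early rotarod deficits, with males becoming slower by 14. Reports differ among laboratories, so verify the pattern in a pilot. Define onset by rotarod performance and beam slips. Film the pole trials, count slides and falls beside each time, and test for differences in both directions at every age.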